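When does an experiment really begin? For a predatory bug, it may be several meals before anyone starts counting. Bugs that alternate between rich moth eggs and poorer caterpillars eat few caterpillars even on days when nothing else is offered, probably because reserves tide them over.

For insulin-producing cells from adult rats, it begins at seeding. Glucocorticoids make them divide if dosing starts within three days, but after about a week in serum-free culture they can be alive and unresponsive. No one knows why. With bugs and cells alike, a period that looks like mere upkeep helps to set the result.

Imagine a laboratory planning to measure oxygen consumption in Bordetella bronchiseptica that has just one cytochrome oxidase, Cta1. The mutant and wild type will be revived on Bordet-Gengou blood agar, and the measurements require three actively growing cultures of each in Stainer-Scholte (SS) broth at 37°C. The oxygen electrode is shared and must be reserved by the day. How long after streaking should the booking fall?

Hidden in this calendar is a switch of diet just before the cells must perform, and organisms do not start afresh on reaching a new vessel. The blood agar corresponds to the bug's earlier meals, or the rat cells' week of waiting.

Those examples only tell us where to look. What is known of this mutant is that blood agar colonies do not grow in SS broth. A booking on day four would find no culture to measure, and the oxidase might take the blame. Nor is the remedy a matter of starting sooner, as with the rat cells. For reasons still unexplained, a passage on SS agar lets the mutant grow in broth at nearly the normal rate.

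So allow three days on blood agar, streaking wild type a day later. Give both strains two to three days on SS agar supplemented like the broth, then about a day for single-colony starters before dilution. Reserve the electrode provisionally for day seven, and confirm when the SS colonies are ready to pick.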